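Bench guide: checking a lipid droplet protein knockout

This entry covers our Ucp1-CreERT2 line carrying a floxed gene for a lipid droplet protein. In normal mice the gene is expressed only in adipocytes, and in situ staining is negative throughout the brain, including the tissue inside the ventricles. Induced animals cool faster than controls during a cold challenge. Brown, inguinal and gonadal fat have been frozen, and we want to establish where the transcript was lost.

A chosen tissue panel can mislead when the target gene also works at a small, unsampled site of Cre activity. With this driver, the candidate is the choroid plexus, where limited observations show a few reporter-positive cells. Our gene is silent there and in other nonadipose cells, so they have no transcript to lose. The usual comparison of fat depots answers the question.

1. Use tamoxifen-treated, Cre-negative littermates as controls, because tamoxifen itself affects fat.
2. Extract RNA from each depot separately, since pooling would conceal differences between them.
3. Run qPCR with one primer in the floxed exon, so that a shortened transcript is not counted as intact.
4. Normalize to reference genes that remain stable in the cold, because a shifting reference distorts the apparent loss.
5. Include white fat collected after the challenge. Cold can activate Ucp1 there, although deletion requires Cre and tamoxifen to be present together.
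6. Report the change for each depot by name, so that the claim matches the measurements. No additional breeding is needed.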